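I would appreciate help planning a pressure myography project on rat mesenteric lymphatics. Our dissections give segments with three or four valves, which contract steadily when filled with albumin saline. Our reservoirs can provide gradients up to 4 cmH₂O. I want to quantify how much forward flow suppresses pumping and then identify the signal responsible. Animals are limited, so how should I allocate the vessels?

Allocate them by length and luminal solution. As currently prepared, most will show no suppression despite healthy endothelium, probably because long segments pass too little flow to generate adequate shear.

Trim your main group to two valves. These usually respond in ordinary saline, with frequency falling by about half. Test them before and after 20–30 minutes of 100 µM bath L-NAME to assess native nitric oxide dependence.

Wherever you need full length, include 1 mM L-arginine in the 0.5% albumin saline filling the lines, pipettes and vessel. Most will then be inhibited, but describe this as an enhanced response. Leave this group out of the blockade experiment, because arginine often defeats 100 µM L-NAME, and 1 mM L-NAME itself erodes contractions.

For both groups, equilibrate for 45–60 minutes at 37°C and 3 cmH₂O. Record two minutes each at inlet/outlet settings of 3/3, 4/2 and 5/1. Back at 3/3, require 75% amplitude recovery within ten minutes.

This guidance has a narrow evidence base, so confirm responsiveness in your first vessels before committing more animals.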